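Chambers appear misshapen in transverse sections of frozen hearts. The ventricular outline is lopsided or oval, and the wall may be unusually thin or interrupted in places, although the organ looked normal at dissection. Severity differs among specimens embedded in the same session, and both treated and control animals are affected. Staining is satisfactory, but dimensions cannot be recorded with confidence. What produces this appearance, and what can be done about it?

Most likely the empty chambers are collapsing or being squashed during embedding and freezing. An unsupported ventricle deforms under forceps, against the mould or under its own weight, which explains variation unrelated to treatment. Overfilling, oblique cutting and sectioning damage can add to it.

1. Collapse gives a flattened or folded cavity that persists through serial sections. Rinse out the blood and relax the fresh heart in cold saline containing about 50 to 100 mM KCl. Gently fill the ventricles through the great vessels or atria with OCT diluted 1:1 in PBS, using just enough to hold them open. Overfilling thins the wall, especially on the right, and can split it during freezing, probably as the medium expands, so use less if you already fill them. For small bird hearts, start with half a predicted stroke volume per ventricle, about 0.09 mL per gram of heart, and test on spares. Embed in a roomy mould and freeze in isopentane cooled with dry ice.

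2. Tilt gives an oval outline with uneven wall thickness, and landmarks appear on one side before the other. Cut the base square to the long axis, stand the heart on that face and support it until the OCT grips. Measure at a consistent level, usually that of the papillary muscles.

3. Tearing gives sharp or ragged gaps that change between sections, often beside air pockets. Expel bubbles when filling, equilibrate the block for 30 minutes at about -20 °C, and cut at 10 µm with a fresh blade.

The quickest check is to compare the block face with its section. If the face looks normal, the damage arises during cutting or pickup. If it is already misshapen, adjust the specimen angle on a spare block: tilt improves, whereas collapse remains. A wall already split in the block suggests overfilling.

Tilted blocks can often be recut, but thawing and embedding again rarely restores trustworthy dimensions. Exclude collapsed or ruptured specimens using criteria applied blind to treatment. If filling does not give consistent shapes, fix future hearts at a standard pressure and cryoprotect in 30% sucrose before freezing, provided your stains tolerate fixation.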